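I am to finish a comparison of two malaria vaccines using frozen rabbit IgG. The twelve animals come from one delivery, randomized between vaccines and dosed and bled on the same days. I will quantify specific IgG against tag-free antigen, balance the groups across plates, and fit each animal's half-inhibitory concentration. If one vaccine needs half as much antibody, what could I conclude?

A twofold gap from freezer stocks makes me pause. Scatter within groups understates uncertainty whenever each group has its own separate history. With rabbits, an identical vaccine can differ two- to threefold in antibody potency between cohorts, and assaying them together doesn't undo it.

That requires two cohorts, though, and I have one. These animals were randomized and immunized together, so whatever was peculiar to their study applies to both vaccines. Each already has its concurrent comparator.

I will go ahead with the stored material and report the geometric mean ratio with its confidence interval. If that excludes one, I can conclude that one vaccine raised more potent antibody in this study.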